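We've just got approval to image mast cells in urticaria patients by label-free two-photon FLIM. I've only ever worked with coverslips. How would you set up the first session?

Make the first session a rehearsal on a healthy volunteer, if your approval covers one, and aim for a few good fields within an hour. Beforehand, record the instrument response and measure power at the objective.

Motion is the big change from coverslips, so rest the forearm, inner side up, in a vacuum cushion. Tape the coupling ring to dry skin, with water beneath its coverslip, and dock without pressing, since pressure can raise a wheal in patients.

Start near 760 nm, collecting autofluorescence and SHG separately. Zero the depth at the surface using a few milliwatts, then descend until collagen appears, usually at 60 to 100 µm. Dermal imaging typically takes 30 to 50 mW, subject to your approved limit. Turn it down before coming back up, and take extra care with darker skin because melanin absorbs strongly.

Look for granular cells about 10 µm across near capillaries, treating them as putative mast cells because macrophages look similar. Include faint, round cells in gaps in the SHG. Long-lifetime mast cells, though the brighter group in unsensitized cultures, can be nearly three times dimmer than short-lifetime ones in skin and are easily undercounted. Collect short frames for 10 to 20 seconds, register them and pool each cell's photons. Fit one of the faintest before the volunteer leaves, to check you have several thousand counts, and collect for longer if not.

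With patients, begin on uninvolved skin, record antihistamine and omalizumab use, and have a clinician available. Photograph the site before and after, so you can spot a reaction to the ring.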